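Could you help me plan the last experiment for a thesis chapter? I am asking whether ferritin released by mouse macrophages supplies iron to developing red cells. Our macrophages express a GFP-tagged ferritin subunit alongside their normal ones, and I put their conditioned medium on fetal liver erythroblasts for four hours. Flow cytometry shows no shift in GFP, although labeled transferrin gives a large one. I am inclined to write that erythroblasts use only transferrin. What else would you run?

I would test whether that medium restores hemoglobin production in iron-starved erythroblasts. Your cytometer counts tags, and tags per carrier divided by iron atoms per carrier may be near 1/1,000 for mixed ferritin cages, versus at least 1/2 for your transferrin. The fusion might also bind poorly. Your data cannot distinguish either possibility from no delivery.

First, restrict iron until hemoglobin production drops while viability and transferrin cycling remain normal. Spend your effort here, because the cells must both need iron and be able to process it.

Next, collect serum-free medium from untagged macrophages that were iron-loaded or chelated, then thoroughly washed. Immunodeplete transferrin from a portion and verify its removal by blot.

Compare these media with fresh medium and iron-matched ferric ammonium citrate, using holotransferrin as your positive control. Measure heme per cell at 24 and 48 hours.

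Suspect ferritin if recovery needs loaded donors, withstands transferrin removal, and is not mimicked by the salt. Then check that purified loaded ferritin outperforms empty and heat-denatured cages. That would support an iron source without demonstrating endocytosis or use by healthy cells.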